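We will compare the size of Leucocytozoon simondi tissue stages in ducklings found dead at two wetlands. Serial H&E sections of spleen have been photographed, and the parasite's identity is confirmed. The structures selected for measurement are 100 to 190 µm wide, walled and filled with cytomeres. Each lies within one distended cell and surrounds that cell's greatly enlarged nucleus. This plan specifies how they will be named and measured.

Large size, a wall and cytomeres can belong either to a megalomeront or to many ordinary meronts packed inside a blood vessel. The two are easily confused when no central body, meaning the enlarged host nucleus, can be found. Staging then requires smooth muscle actin staining, read alongside a search for lining cells, luminal erythrocytes and vascular branches.

Every structure in our series occupies a single host cell and has a central body. That establishes its stage, so we will classify all of them as megalomeronts from the existing H&E sections, with no additional staining.

We will follow each megalomeront through the photographs and give it one identifier to prevent double counting. At the level where its profile is largest, we will measure the longest diameter and the diameter perpendicular to it, then average the two. Each duckling will contribute its median value to the comparison between wetlands, because parasites from the same bird are not independent observations. An image showing the central body will be filed with each measurement.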